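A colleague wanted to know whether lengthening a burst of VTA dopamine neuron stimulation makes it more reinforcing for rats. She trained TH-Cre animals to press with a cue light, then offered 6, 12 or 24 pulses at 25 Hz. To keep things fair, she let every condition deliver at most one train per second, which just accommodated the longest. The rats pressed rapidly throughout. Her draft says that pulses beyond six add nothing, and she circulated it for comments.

The draft's claim needs another experiment. When stimulation is almost continuously available, even a modest train can keep an animal pressing at top speed. Equalizing availability leaves that ceiling intact. The most useful change is to ask which trains sustain pressing across a pause.

1. Establish stable rates with immediate re-arming, and remove the cue light, which can support pressing itself.
2. Introduce a 1 s lockout measured from the end of each train. Record presses during trains and lockouts separately, and reward neither.
3. Assign one train length to each session. Run 10-minute blocks at 0, 1, 3, 10 and finally 0 s. A rebound in the last block argues against fatigue.
4. Use each block's final five minutes, once rates have adjusted. Square-root the press counts and test the within-rat interaction between length and lockout. Trains earned is less sensitive because the schedule caps it.
5. Adjust the wait in a pilot, upward if all trains stay near baseline and downward if all approach extinction.
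6. Calculate duration as D = (pulses − 1)/frequency + pulse width. Five minutes permits about 300/(D + lockout) trains, with times in seconds. Short trains are therefore more available, so scarcity cannot explain lower pressing for them. Confirm that any advantage of long trains survives excluding presses during stimulation.

The pilot matters especially here. The 1 s starting value rests on limited mouse evidence, and laboratories get different results for untested reasons. A 3 s wait can suppress mice for every train, yet gradually trained rats can persist on 20 s intervals.

She should also pilot random ratios of 5–10 presses per reward. These can distinguish 50 Hz from 20 Hz in rats, although that does not establish that they distinguish durations. She should avoid borrowing a heavier requirement from food work, since it could collapse responding altogether.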